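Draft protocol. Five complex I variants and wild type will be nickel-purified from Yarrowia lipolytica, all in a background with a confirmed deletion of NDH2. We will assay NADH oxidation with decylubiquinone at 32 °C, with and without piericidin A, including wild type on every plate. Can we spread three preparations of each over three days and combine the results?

Comments. Daily drift is the natural concern, but wild type on every plate covers it.

Assigning all consumption to one route inflates it if another route exists, just as scoring rehydration by drink minus urine counts stool water as retained. In Yarrowia, the other route is normally NDH2, which co-purifies variably, makes inactive mutants look active and piericidin-resistant, and calls for deamino-NADH. Your strains lack its gene, so there is none to carry over, and the rates can be combined.

1. Keep NADH as the donor, at 200 µM.
2. Assay one preparation of each enzyme daily, with and without 1 µM piericidin.
3. Fit the linear slopes and combine the results, treating preparations as replicates and days as blocks.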